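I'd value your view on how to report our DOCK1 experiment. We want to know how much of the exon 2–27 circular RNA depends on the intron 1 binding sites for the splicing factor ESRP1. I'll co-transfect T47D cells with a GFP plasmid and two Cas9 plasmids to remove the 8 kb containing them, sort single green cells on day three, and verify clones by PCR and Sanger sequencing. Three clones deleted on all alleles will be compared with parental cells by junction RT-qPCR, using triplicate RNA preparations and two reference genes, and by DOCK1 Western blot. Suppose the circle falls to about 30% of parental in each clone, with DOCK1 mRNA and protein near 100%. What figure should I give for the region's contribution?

A fall to 30% of parental means that about 70% of the steady-state circle is lost with the region. Unchanged DOCK1 mRNA and protein argue against reduced transcription or general damage to the gene as the cause.

Editing and cloning could alter ESRP1 expression and lower the circle independently of the deletion. To explain this result, though, three separately derived clones would each need a substantial ESRP1 loss of similar effect. T47D is a stably epithelial line, the cuts do not target ESRP1, and ordinary clonal variation should scatter the values. This explanation is therefore unlikely, and an ESRP1 blot on the existing lysates would readily confirm that.

The deletion also removes 8 kb of sequence, potentially including other regulatory elements or repeats that assist back-splicing. This limits attribution to the ESRP1 motifs themselves, which would require targeted mutations, but it does not affect a figure stated for the whole region.

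The figure to report is about 70%, with the three clone values and their spread. Suitable wording would be: "Deleting the 8 kb intron 1 region containing the ESRP1 binding sites reduced the exon 2–27 circular RNA by approximately 70%, without appreciably changing DOCK1 mRNA or protein."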